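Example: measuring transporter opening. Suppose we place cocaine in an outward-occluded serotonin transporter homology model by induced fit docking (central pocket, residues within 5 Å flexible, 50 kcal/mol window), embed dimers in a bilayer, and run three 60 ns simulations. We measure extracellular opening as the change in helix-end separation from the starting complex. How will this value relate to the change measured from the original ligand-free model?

The two values share the same simulated endpoint, so they differ by exactly the change in helix-end separation between the ligand-free model and the starting complex. The question is whether preparation moves those ends appreciably.

Induced fit docking could build some opening into the structure before you start measuring. Cocaine is bulky, the pocket is occluded, and a 50 kcal/mol window allows quite strained structures to be retained. However, only residues within 5 Å of the ligand are free to adjust. The extracellular helix ends lie roughly 15 to 20 Å from the central pocket, outside that shell, and remain fixed. The generous energy window admits more poses without freeing more of the protein. Nearby gate residues such as Tyr176 and Phe335 may shift, which would matter if you were measuring the distance between them. To bias your measurement, docking would need to move the helix ends by something approaching an ångström, which this local refinement should not do. Any strain that later pushes them apart during the simulation is counted from either reference.

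Embedding and minimization could add a separate offset, but this is likely to be only a few tenths of an ångström. It would become important mainly if you defined the starting complex after lengthy unrestrained equilibration, which you have not described.

You should therefore get essentially the same opening from the starting complex as from the original ligand-free model. Docking may reshape the pocket, but it should leave the baseline helix-end separation practically unchanged.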